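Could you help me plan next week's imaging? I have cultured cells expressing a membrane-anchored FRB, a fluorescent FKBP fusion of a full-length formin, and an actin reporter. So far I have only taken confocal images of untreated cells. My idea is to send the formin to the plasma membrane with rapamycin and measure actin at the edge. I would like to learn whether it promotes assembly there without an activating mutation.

Plan on having to free the formin from actin first. Rapamycin captures only protein that can diffuse to the anchor, so a formin retained on filaments can seem inactive when it never arrived. Waiting around a day improves delivery but is toxic.

1. Add free FKBP in another color and pilot rapamycin alone. If both proteins relocate, skip depolymerization. If neither does, check the drug and anchor. If only free FKBP relocates, proceed.
2. Take a baseline in a fresh dish, then apply **1 µM rapamycin plus 500 nM latrunculin A**. Dismantling actin releases the formin for capture.
3. Acquire at least one frame per minute for roughly 15–20 minutes. Your cue to wash is the appearance of micron-sized actin nodes together with formin at the membrane. The nodes may persist for only about five minutes.
4. Rinse three times within about three minutes with warm, latrunculin-free medium containing 1 µM rapamycin, and leave the cells in it.
5. Resume imaging at once, because actin starts returning within two to three minutes. Continue for tens of minutes.
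6. For both formin and actin, divide mean intensity in the outer 1 µm of the cell by mean cytoplasmic intensity. Plot each region too, since a dimmer cytoplasm alone raises this ratio.
7. Repeat the pulse and rinses with no rapamycin. These cells should rebuild their cytoplasmic network, whereas relocating an active formin should shift actin from the center to the edge.

This approach rests on one overexpressed formin, DAAM1, in a small number of cells, so adjust doses and timing by watching yours. It is unlikely to free protein held by anything other than actin. You will also be measuring recovery from depolymerization rather than undisturbed assembly. Before claiming that the formin polymerizes actin itself, run further tests, such as recruiting an assembly-defective mutant.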